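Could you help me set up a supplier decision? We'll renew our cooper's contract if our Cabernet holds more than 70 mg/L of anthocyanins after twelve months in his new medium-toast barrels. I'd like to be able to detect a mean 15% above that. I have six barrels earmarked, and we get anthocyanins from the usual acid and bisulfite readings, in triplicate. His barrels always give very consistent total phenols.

Settle the assay before you tie a contract to it. Your anthocyanin figure is a subtraction that leaves little remainder once about half the pigment is polymerized. Its coefficient of variation (CV) can run to 30–50% among one cooper's barrels, even with phenols near 3%. At 40%, six barrels give a 95% interval of about ±42%, and triplicates won't rescue that.

Start by drawing separate samples from last vintage's barrels at twelve months. Split each between your current assay and either liquid chromatography or the pH-differential assay. Those alternatives can give CVs of 3–10% in other wines, but data are sparse and the cause of the gap is unknown. Do this before ordering extra barrels or changing your criterion.

Next, put your chosen assay's CV into n = (2.8 × CV/15)², which gives 80% power at 5% significance against a fixed value. At 40% you need 56 barrels. At 10% it gives four, though I'd keep all six because the formula is optimistic for small counts.

Finally, confirm that your threshold suits that assay, and renew if the whole interval lies above it.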